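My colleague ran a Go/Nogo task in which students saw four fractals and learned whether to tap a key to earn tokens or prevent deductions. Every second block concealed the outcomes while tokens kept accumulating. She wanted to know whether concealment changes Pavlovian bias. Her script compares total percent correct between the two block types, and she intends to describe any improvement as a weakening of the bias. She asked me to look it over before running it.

Split accuracy into all four conditions within each block type first. Then compare (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), predicting a higher value under concealment. People tend to tap less mainly when a deduction threatens, which hurts go-to-avoid and helps nogo-to-avoid. Total correct can thus climb while bias grows by a third or more, and her script would suggest the opposite conclusion. This pattern is not well established, so she should confirm it in her four condition means. Even then, feeling less control and responding more cautiously both remain possible causes.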